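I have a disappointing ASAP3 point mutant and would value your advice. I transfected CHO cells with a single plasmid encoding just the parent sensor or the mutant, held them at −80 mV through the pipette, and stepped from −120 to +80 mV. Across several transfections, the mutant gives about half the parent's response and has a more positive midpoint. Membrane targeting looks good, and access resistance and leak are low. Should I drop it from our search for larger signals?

Yes, the straightforward reading holds. A smaller, positively shifted response can also come from coexpressed Kir2.1, which suppresses ASAP-type sensors to different degrees depending on their mutations. Your cells received only the sensor, and the pipette set their voltage, so that explanation does not apply.

Finish the ordinary comparison. Normalize each cell to −120 mV, fit a Boltzmann curve, and summarize amplitude and midpoint by transfection. Record the change as a property of the mutant, and continue with the parent.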